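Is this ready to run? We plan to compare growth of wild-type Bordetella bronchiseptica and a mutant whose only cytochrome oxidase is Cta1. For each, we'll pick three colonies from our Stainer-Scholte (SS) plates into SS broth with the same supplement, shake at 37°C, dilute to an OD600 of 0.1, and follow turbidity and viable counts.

Whenever cells are moved just before a test, I ask what they are leaving, because their earlier state can travel with them. Rat fat, for example, can ignore a hormone in culture if the donor was fasted.

Your mutant has such a problem, of unknown cause: colonies taken straight from Bordet-Gengou blood agar fail in SS broth, making Cta1 look insufficient for growth. But that requires an inoculum coming directly off blood agar, and yours comes from the solid version of your broth.

Colonies from SS agar grow in that broth at roughly the wild-type rate, and your two strains share the same history. Go ahead as written, with three independent starters each, diluted to 0.1.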